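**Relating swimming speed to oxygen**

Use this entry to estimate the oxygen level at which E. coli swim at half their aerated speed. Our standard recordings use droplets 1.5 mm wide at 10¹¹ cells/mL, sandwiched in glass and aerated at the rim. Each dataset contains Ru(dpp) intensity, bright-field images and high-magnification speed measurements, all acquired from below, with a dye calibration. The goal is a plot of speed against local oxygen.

1. Outline the dense, motionless centre at every time point using bright-field and speed data. Oxygen-starved cells settle there and dim the dye, so direct conversion would pair zero speed with falsely high oxygen.
2. Record that region as inferred anoxic and omit it from the fit, because mixed standards cannot reliably correct for sediment.
3. Convert only the motile shell, where cells remain suspended. Check that oxygen nears zero at its inner edge.
4. Fit speed against these values alone, since core readings could inflate the half-speed threshold.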